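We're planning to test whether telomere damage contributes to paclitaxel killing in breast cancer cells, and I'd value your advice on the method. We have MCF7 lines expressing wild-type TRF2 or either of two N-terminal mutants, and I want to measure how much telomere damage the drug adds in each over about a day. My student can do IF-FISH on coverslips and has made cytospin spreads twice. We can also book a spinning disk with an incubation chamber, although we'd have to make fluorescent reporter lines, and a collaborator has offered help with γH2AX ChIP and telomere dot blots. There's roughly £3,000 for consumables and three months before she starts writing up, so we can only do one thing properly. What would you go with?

I'd use γH2AX IF with telomere FISH on cytospin spreads. Prolonged mitotic arrest deprotects telomeres, so the cells that matter are the rounded ones that wash off coverslips. Reporter lines would consume your three months, and ChIP would confound damage per cell with mitotic fraction.

1. Spend two weeks practising spreads and piloting 10 to 100 nM paclitaxel. Choose the lowest dose giving sustained arrest, and confirm comparable TRF2 expression.
2. Harvest at 6, 16 and 24 h, including floating cells. For each line's baseline, use vehicle plus 1 h colcemid, and score interphase nuclei on an untreated coverslip too.
3. Swell for 5 to 10 minutes in 0.2% KCl with 0.2% trisodium citrate, cytospin and fix in formaldehyde. Stain for γH2AX, then refix before PNA hybridisation. Avoid 53BP1, which isn't recruited in mitosis.
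4. Score positive ends blind in 30 to 50 spreads per condition across three independent repeats, comparing each line's raw counts and increase over baseline. If a mutant exceeds wild type in baseline spreads but not in interphase, it may lose protection even during brief arrest, so subtraction could understate what paclitaxel adds.
5. Record mitotic index and death in parallel wells.

Book one overnight transmitted-light movie too, which needs no reporters, because a mutant could show more damage simply by staying arrested longer. If most cells slip out of mitosis, add coverslip IF-FISH for those.

This should fit your budget. Damage and killing shifting together across the mutants, at similar arrest durations, would support a telomere contribution.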